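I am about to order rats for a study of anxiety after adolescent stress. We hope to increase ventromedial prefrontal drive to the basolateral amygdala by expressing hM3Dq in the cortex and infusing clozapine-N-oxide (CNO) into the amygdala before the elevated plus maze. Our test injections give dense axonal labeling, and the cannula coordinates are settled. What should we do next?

Record what CNO does to this synapse before ordering the cohort. Terminal hM3Dq can cut transmission here by about a third, reversing your intended manipulation. The evidence is slight and inconsistent across labs, so test your preparation.

Co-express channelrhodopsin and record light-evoked excitatory currents in amygdala slices. Take five stable baseline minutes, add 10 μM CNO, and average the final five minutes. Calculate 100 × (CNO − baseline)/baseline and test two-sided, alongside channelrhodopsin-only controls. Proceed only if transmission increases. Otherwise, validate optical stimulation or cell-body activation instead.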